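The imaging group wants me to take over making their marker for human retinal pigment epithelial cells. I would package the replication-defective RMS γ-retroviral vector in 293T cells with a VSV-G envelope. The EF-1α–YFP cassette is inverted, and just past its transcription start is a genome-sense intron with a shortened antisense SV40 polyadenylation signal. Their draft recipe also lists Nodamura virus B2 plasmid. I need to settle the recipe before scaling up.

This draft stacks two remedies for an inverted cassette. The intron is meant to truncate the opposing transcript, and B2 suppresses RNA interference. I can't assume that two are better than one, because in ecotropic Q vector from 293T cells, B2 lowers the titer of an EF-1α cassette carrying this intron. Whether RMS with VSV-G behaves likewise is an open question, and if it does, every large batch would suffer.

So I'll run three matched small preparations of three mixes. One gets no addition, one gets B2 plasmid at half the transfer plasmid's mass, and one gets that mass of empty CMV plasmid. I'll titer on the retinal cells, using wells below 25% YFP-positive and dividing positive fraction times cells seeded by the mL added.

A bigger drop with B2 than with empty plasmid rules B2 out. Equal drops mean I should also limit extra DNA generally. No change means B2 is unnecessary. I'll scale up with B2 only if it beats the mix with no addition.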